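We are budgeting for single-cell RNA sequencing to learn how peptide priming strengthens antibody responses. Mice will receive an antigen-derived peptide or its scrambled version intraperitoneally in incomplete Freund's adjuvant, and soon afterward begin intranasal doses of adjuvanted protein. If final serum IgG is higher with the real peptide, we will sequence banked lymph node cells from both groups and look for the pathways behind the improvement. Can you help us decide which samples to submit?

Establish that there is an improvement before paying to explain it. At least one unrelated priming peptide reduces the later antibody titer about threefold. If your scramble does likewise, you could attribute its effects on gene expression to a test peptide that left the titer unchanged. The drop is known for one control, glycoprotein and regimen in female BALB/c mice. Whether scrambles share it is open, so check yours.

Add an adjuvant-only group, plus a buffer-only group to show what the adjuvant does. Give everyone the full, identical protein course and bank cells from all of them. Before sequencing, analyze final log titers by ANOVA, with confidence intervals for each peptide against adjuvant alone.

A lower scramble group should be reported as suppression. A tight match validates the scramble for titers in this regimen, though not automatically for gene expression. An inconclusive interval calls for more animals.

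Submit samples for an enhancement study only if the real peptide exceeds both the scramble and adjuvant alone, and include the adjuvant-only cells in that submission.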